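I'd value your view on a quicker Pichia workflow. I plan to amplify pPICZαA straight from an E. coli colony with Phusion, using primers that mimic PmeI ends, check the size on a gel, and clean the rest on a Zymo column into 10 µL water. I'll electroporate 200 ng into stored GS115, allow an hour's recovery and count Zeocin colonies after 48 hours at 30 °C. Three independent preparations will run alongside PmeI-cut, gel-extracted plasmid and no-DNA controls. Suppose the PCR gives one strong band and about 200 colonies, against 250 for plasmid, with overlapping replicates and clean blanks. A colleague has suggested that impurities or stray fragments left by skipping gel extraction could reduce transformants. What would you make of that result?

Let's follow the DNA into the yeast. It leaves the PCR surrounded by salts, primers, polymerase and a little bacterial debris, most of which the column removes. During the pulse, our cell would mainly suffer from residual salt, but a washed column eluted in water should leave little. Gel-extracted DNA finishes with much the same cleanup.

Could stray fragments take up part of our 200 ng? To halve the yield by dilution, they would need to make up about half the mass, which is hard to square with one strong band. Circular template from the colony is also present only in traces, and it cannot replicate in Pichia and integrates poorly, so it is unlikely to prop up our count.

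Once inside, our molecule presents AOX1 ends for recombination, much as cut plasmid does. The cell then has an hour to recover and begin making the resistance protein before meeting Zeocin. Storage and a short recovery may cost us colonies, but both arms experience them equally, and clean blanks show that selection is working.

We should take the result at face value: the quicker workflow gives a comparable, useful number of transformants. With overlapping replicates, 200 against 250 does not establish a penalty, and even a real 20% reduction would hardly matter for picking clones. We can skip gel extraction, then confirm integration and sequence the expression cassette in the clones we keep, as with any PCR-derived construct.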